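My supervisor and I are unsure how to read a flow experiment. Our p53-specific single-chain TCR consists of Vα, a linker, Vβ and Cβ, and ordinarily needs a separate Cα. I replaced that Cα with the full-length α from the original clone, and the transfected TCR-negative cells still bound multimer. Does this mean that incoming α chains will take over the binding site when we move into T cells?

You cannot tell yet. Your construct may simply have borrowed the α chain's constant domain while using its own Vα. The α also had nowhere else to go, a condition under which nearly any α rescues these receptors.

To separate borrowing from takeover, introduce a CDR3α point mutation into the single chain. With Cα, this mutant must retain surface Vβ and lose multimer binding. If the intact parental α restores binding, it has supplied its own Vα.

Next comes the deciding test. Repeat that combination with a full-length β, with Cα, and with both. Take the β from an unrelated receptor in another Vβ family, so that it cannot rebuild the original TCR or confuse staining. Count against the construct only the binding that persists under competition, judged against mutant plus Cα and your replicate variation. Run the unmutated construct alongside to check that intended binding stays strong.

Experience with this assay is limited, and cell lines can miss residual replacement. Finish by comparing mutant plus parental α with mutant plus Cα in primary T cells.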